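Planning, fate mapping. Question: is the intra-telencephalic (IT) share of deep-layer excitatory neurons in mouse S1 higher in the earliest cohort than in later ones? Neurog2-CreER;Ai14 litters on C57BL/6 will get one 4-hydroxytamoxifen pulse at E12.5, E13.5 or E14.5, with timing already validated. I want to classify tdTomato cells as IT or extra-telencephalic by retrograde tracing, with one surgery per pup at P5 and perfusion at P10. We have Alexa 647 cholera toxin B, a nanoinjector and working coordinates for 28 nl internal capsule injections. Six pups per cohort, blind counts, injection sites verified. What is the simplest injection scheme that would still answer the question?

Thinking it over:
The tempting scheme is one internal capsule injection, with every unlabelled tdTomato neuron called IT. Both corticothalamic and pyramidal tract axons pass through there, and both should have arrived by P5, so the site is sensible. Five days is also ample for transport. What I need to settle is whether the absence of tracer would mean anything.

The 4-hydroxytamoxifen can disturb pregnancy and growth as well as activate Cre, but every cohort gets a single pulse, and I see little reason for it to reroute these axons. The needle matters more. Besides delivering tracer, it damages fibres, and that damage drives much of the uptake in white matter. With 28 nl, I will label the bundles near the tip and may miss others. A correctly placed deposit does not prove complete filling.

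Would those misses cancel across cohorts? I can't assume so. My earliest cohort should be richer in layer 6 and subplate neurons, whose axons may be sampled differently from those of layer 5. Even a uniform miss rate creates more false IT cells in whichever cohort has more extra-telencephalic neurons. That could shrink a real difference, while selective misses could manufacture exactly the early excess I'm looking for. Increasing the volume risks spilling into striatum, where IT collaterals would take up the tracer and give me the opposite error.

So I need a positive IT label. A contralateral callosal injection can supply one during the same anaesthetic, and Alexa 488 separates cleanly from my other two colours. It will miss purely ipsilateral IT cells, although labelling at P5 should catch some transient callosal axons.

I'll make two injections in one surgery, with 647 toxin in the ipsilateral capsule and 488 toxin in the contralateral corpus callosum, and count where their labelled territories overlap in S1. I'll keep double-negative cells as unclassified and claim a cohort difference only if it survives plausible reassignment of them. I'm fairly confident that one injection alone would leave the answer ambiguous.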